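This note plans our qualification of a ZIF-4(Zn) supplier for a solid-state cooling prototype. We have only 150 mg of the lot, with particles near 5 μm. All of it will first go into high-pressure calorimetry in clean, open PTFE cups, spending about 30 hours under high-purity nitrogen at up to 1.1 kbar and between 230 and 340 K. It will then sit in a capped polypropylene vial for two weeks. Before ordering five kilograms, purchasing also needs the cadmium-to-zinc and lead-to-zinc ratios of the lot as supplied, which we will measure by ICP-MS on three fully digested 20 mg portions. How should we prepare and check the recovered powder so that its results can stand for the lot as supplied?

The recovered powder can represent the supplied lot if the earlier handling neither adds cadmium, lead or zinc nor removes one preferentially.

Nitrogen at 1.1 kbar is not wholly passive towards ZIF-4. It can enter the pores, and the pressure and temperature cycling may change the phase, crack particles or reduce crystallinity. Complete digestion erases that structural history, however. Retained gas, lost pore solvent or moisture taken up in the vial could change the weighed mass, but mass cancels in a ratio of two metals measured in the same digest.

Selective metal loss would need a route out. These metals, as framework ions, salts or oxides, have negligible volatility at 340 K, and there is no liquid flow to leach them. Venting might blow a little powder from the open cups, but that would shift the ratios only if a substantial, compositionally distinct fraction escaped, and nothing stated suggests one. Migration within particles is irrelevant when whole particles are dissolved.

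Contamination is similarly implausible. Clean PTFE and high-purity nitrogen are negligible sources of these metals, the cups keep the powder off the vessel walls, and two weeks of dry storage in capped polypropylene offers little opportunity for exchange.

The quantity is sufficient, since the digests take 3 × 20 = 60 mg, leaving 150 − 60 = 90 mg before transfer losses. With particles near 5 μm, each portion contains ample grains for representative subsampling, and the triplicates will reveal appreciable unevenness.

The powder should therefore simply be pooled, mixed and divided into the three portions for complete digestion and ICP-MS, with the method's ordinary blanks and calibration. No special reconditioning or structural check is needed. With high confidence, the measured cadmium-to-zinc and lead-to-zinc ratios should match those of the material as supplied, within analytical uncertainty.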